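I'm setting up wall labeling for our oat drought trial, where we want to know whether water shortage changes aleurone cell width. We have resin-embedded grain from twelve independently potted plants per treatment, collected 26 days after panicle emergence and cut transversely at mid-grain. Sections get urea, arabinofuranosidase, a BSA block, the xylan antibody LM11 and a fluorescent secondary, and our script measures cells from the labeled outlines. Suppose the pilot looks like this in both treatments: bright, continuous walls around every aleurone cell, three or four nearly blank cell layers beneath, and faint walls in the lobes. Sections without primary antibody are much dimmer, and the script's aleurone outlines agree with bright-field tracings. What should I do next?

Your measurement is the width of aleurone cells, so begin with what the script needs, which is a complete outline in the right place. The pilot gives continuous walls around every aleurone cell in both treatments. Cereal walls can fluoresce on their own, but the much dimmer sections without primary antibody argue against that, or stray secondary binding, as the main signal.

The blank layers underneath catch the eye next. Those walls might contain little xylan, or other polymers might hide it from LM11. The distinction would matter if you were studying wall composition. However, the inner aleurone wall is already visible, so making its neighbors brighter would add nothing to a width measurement. The same goes for the faint lobes.

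Could drought change the labeling and so mimic a change in size? A brighter or thicker wall could push an automated boundary inward, making one group's cells look narrower. But your outlines agree with bright-field tracings in both treatments, and those tracings do not depend on antibody binding. Resin processing might also shrink the groups differently, though nothing you describe suggests collapsed or distorted cells.

Now consider the grains themselves. Cutting transversely at mid-grain keeps the location and orientation comparable. Drought may hasten development, so grains collected on day 26 need not be equally mature. That would be part of the treatment's effect at that date, and you should describe the result accordingly. Oat florets also differ in age and size within a panicle, which makes sampling position worth keeping consistent.

I would go ahead with the full set, keeping the labeling protocol and script settings as they are. Compare the same aleurone region in grains from matching panicle positions as far as your blocks allow, and include both treatments in every staining batch. Then average within each plant and compare twelve values against twelve. I am confident the method suits your question, although the pilot cannot tell us whether drought has an effect.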